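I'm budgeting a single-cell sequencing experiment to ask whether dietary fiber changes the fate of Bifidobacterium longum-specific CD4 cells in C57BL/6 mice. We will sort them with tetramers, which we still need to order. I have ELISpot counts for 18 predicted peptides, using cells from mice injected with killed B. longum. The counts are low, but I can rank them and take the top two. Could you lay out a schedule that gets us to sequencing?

First, reselect your epitopes by priming mice with peptides and using killed B. longum as the recall antigen. Whole-cell immunization probably divides the response so finely that your ranking is largely noise, and the wrong tetramer would leave you sequencing background binders.

Begin with two pools of nine, injected subcutaneously at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Twelve days later, run IFN-γ ELISpots on CD4 cells with irradiated naive splenocytes, testing bacteria and peptide trios separately. With the cells already expanded, bacterial wells can reveal natural presentation. Both responses, minus unstimulated counts, must exceed those in adjuvant-only animals. Allow further rounds in fresh mice to resolve trios into individual peptides.

Next, order two tetramers from the passing candidates, and be prepared to lose at least one.

Then colonize by mouth and magnetically enrich binders from mesenteric nodes. Look for more CD44-high CD4 binders than after sham treatment, with hardly any CD8 staining.

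Book sequencing only after that succeeds, using the recovered cell numbers to plan your diet groups.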